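Having fuel is not the same as being adequately nourished, and the difference is easily misread. Bacteria on water-filter carbon grow poorly on sucrose in closed flasks, where minerals run out. In flowing columns they thrive on it, probably because the water replenishes nitrogen and phosphorus.

Ammonia-oxidising archaea can also stall amid plentiful fuel. Given extra ammonium without extra pyruvate, they stop multiplying early, probably because the pyruvate that removes their peroxide is gone. In neither case does performance reveal the organism's real limits.

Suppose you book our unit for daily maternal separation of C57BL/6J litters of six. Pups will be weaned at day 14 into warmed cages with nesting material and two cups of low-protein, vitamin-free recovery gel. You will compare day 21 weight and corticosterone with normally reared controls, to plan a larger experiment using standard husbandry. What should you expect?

Here too, rapid growth depends on a partial food, so a shortage can be recorded as a response to the procedure. The gel corresponds to sucrose or ammonium, and its missing protein and vitamins to the minerals or pyruvate. Expect low weights and elevated corticosterone, plausibly reflecting malnutrition and overstating what separation does.

On moistened chow, both measures remain near control values, so no discount converts your gel result into a chow prediction. We advise including a separated group on moistened complete chow now, with several litters and humane endpoints for poor growth. Calculate litters per group as 16 × (SD/difference)², using litter means from the diet you will actually use. If that difference is near zero, reconsider the diet or outcome.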